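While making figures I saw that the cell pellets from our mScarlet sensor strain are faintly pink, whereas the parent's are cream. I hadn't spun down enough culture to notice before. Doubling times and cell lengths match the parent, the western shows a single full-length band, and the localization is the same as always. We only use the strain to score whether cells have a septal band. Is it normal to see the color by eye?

Yes, that's normal. mScarlet absorbs green and yellow light strongly, and a pellet concentrates enough of it to look pink even at moderate expression levels. You're seeing it now because you spun down more cells.

The color alone doesn't mean that the sensor is overexpressed or aggregating. Matching growth and cell length, a single full-length band and unchanged localization are the checks that matter for scoring septal bands, so I wouldn't add any controls.

The shade may vary between preps, often deepening in older cultures or pellets left in the fridge as more chromophore matures. Carry on with your figures.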